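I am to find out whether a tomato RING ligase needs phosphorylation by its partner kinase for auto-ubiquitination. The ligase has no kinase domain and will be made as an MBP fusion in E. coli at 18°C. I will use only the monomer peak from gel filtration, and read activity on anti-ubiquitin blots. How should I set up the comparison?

Aggregation is the obvious worry, but taking the monomer peak deals with that. What bothers me is that I'll be adding something the starting material could already have, which would make my blank partly a treatment. AlphaFold does something similar when it models a receptor "alone" but tucks the receptor's tail into the partner cavity, probably propping it open.

My unrequested partner would be the bacterium's Ser/Thr kinases. Evidence is thin, but a ligase can apparently leave E. coli phosphorylated enough to work. My kinase would add little, and I'd wrongly call phosphate unnecessary.

So I'll compare as-purified, mock-treated, dephosphorylated and rephosphorylated ligase. I'll use lambda phosphatase with 1 mM MnCl₂ for two hours at 30°C, repurify, then add ATP and active or dead kinase for an hour. If phosphorylation promotes activity, both phospho-signal and ladder should fall and then return.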